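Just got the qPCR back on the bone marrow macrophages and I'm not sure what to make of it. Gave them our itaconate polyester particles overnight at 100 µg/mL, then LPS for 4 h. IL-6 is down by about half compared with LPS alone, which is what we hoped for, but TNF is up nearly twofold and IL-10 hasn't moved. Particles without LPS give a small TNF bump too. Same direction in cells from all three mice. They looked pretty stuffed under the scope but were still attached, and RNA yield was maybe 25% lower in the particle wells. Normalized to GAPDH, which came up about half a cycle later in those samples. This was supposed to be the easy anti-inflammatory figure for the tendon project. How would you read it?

I'd read it as a plausible itaconate effect on top of a mild inflammatory response to the particles. Itaconate and its derivatives can lower IL-6 while sparing TNF, but you can't yet call this broadly anti-inflammatory.

For the TNF rise, I'd consider these in order:

- Particle overload fits the stuffed cells and lower RNA yield. Try 10, 30 and 100 µg/mL, wash off free particles before LPS, and check LDH release and cell counts, since attached cells can still be stressed.
- Endotoxin could explain the bump without LPS, and overnight exposure can alter the later response, although classic tolerance would lower TNF. Test the particle suspension with a spike recovery control, and remake it with endotoxin-free reagents if positive.
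- Normalization may be inflating it. If you loaded equal RNA, a half-cycle GAPDH shift could inflate every target about 1.4-fold, leaving TNF up only about 1.4-fold and IL-6 down further. If you loaded equal volumes, the shift matches the lower yield and GAPDH is doing its job.
- The diol is released inside the cells too, so check which you used. Alpha-ketoglutarate polyesters made with 1,10-decanediol can amplify the LPS response, though that may not hold for itaconate. If yours uses it, compare particles made with the better tolerated 1,8-octanediol. Test the free diol too, but a clean result won't exclude it.

Start by rerunning the existing cDNA with Hprt and Tbp as references. If you kept supernatants, run TNF and IL-6 ELISAs too.

Next time, run the dose series beside size-matched PLGA particles, each with and without LPS. Add 4-octyl itaconate at about 125 µM as a positive control, remembering that it is more electrophilic than the itaconate you release. Take RNA at 1 to 2 h and 4 h, because TNF peaks early and you may be seeing slower shutoff, and collect supernatants at 6 and 24 h. Flat IL-10 at one time point wouldn't bother me.

If PLGA raises TNF but only your polymer lowers IL-6, you have a particle effect and a separate chemistry effect. A lower dose that keeps the IL-6 drop without the TNF rise gives you your figure. If the two never separate, try particles too large to engulf, or a film, and describe the result as selective IL-6 suppression.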